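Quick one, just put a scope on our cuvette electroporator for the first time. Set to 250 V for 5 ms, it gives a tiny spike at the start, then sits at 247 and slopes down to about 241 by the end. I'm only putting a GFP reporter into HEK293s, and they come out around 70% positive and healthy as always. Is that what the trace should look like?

Yes, that's what a healthy square-wave trace looks like. The 247 V plateau is about 1% below your setting, which is within the accuracy of a typical scope and probe. The slope to 241 V is the capacitor bank giving up a little charge during the pulse, and 2.4% droop over 5 ms is small. The tiny spike is ordinary overshoot from the fast switching edge, often exaggerated by the probe's ground lead.

With 70% positive, healthy HEK293s, there's nothing to change. Save the trace with a note of the cuvette gap, buffer and volume, and you'll have a handy reference for the machine working well.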